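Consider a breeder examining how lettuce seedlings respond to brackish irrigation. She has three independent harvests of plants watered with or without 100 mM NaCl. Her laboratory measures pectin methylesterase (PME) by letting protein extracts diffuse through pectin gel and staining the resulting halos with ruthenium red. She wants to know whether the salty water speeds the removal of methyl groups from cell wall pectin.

Write activity as A = E × f(c), where E is the amount of enzyme and f(c) is its activity per unit in ionic environment c. In the plant, the treated-to-control ratio is (E₁/E₀) × f(salty wall)/f(control wall).

Extraction replaces both environments. On a common plate, the ratio becomes (E₁/E₀) × f(gel)/f(gel) = E₁/E₀. Any stimulation has dropped out, so equal amounts give equal halos.

To recover it, hold E fixed and vary c. Load the same extract, 5 µg protein per well, into gels with and without 100 mM added NaCl. Now E cancels, and a larger halo indicates a larger f, provided boiled controls exclude staining effects. Extracting in NaCl would contaminate this contrast, so use 500 mM KCl and equal volumes. Sodium phosphate gel buffer already supplies sodium, so determine the effect's size with several NaCl doses.

Neither plate reproduces the wall, whose pectin records past activity. Therefore blot equal amounts of wall sugar from both groups and probe with 2F4 for de-esterification. If that signal and f rise while E₁/E₀ stays near one, activation of existing enzyme is a reasonable inference.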